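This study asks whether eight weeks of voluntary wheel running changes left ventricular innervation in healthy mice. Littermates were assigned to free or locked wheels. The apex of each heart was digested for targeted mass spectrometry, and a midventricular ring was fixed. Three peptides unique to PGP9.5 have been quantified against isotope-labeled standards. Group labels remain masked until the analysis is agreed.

The primary outcome will be fiber density in the fixed rings. Peptide results will be reported as total myocardial UCHL1, the protein also known as PGP9.5. Cardiomyocytes produce most of this protein in healthy mouse ventricle, and digestion loses its cellular origin however accurately the instrument identifies it. A modest change in muscle expression could outweigh a large change in nerves.

Sections matched for region, depth and orientation will be co-stained for PGP9.5, cardiac troponin T and tyrosine hydroxylase. Thresholds will be set against myocyte staining in both coded groups. Only fiber-shaped profiles outside myocytes will count, because whole-field intensity would again include muscle.

Density will equal fiber area divided by myocardial area, averaged per heart and expressed relative to the locked-wheel mean. Myocyte size will accompany it, since training can enlarge cells and dilute fibers. Any conclusion about innervation will require support from tyrosine hydroxylase.

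The muscle share is thinly documented and may differ after exercise. Attributing any peptide signal to nerves would require calibration in denervated or cell-specific knockout tissue.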